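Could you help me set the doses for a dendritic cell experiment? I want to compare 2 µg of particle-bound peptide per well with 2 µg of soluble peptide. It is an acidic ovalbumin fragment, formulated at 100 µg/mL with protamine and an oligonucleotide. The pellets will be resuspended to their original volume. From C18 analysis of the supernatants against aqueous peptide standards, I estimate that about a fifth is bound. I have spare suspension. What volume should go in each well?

Secure the loading value before dosing, because at low loading a small calibration error becomes a large dose error. Acidic peptide injected without protamine may partly stay in the HPLC until the next run, despite a harsher gradient. Your standards are more vulnerable than your supernatants, which retain some protamine. As a matter of arithmetic, losing 10% from the standards alone makes 25% loading look like 17%, so you would deliver about half again the intended dose.

1. Centrifuge spare suspension at around 21,000 g and 4 °C, initially for two rounds of two hours with a supernatant transfer between. Protamine added before this could affect binding.
2. Set up a minimum of four aqueous standards, with two independent preparations apiece.
3. Supplement standards and supernatants equally with 75 µg/mL protamine, using 190 µL of solution plus 10 µL of 1.5 mg/mL stock. This is the essential change.
4. Look for clouding. If it occurs, try acidifying both sets before supplementation and revalidate. Persistent turbidity or overlapping protamine and peptide peaks rules this approach out.
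5. Use C18, 0.075% TFA and a 15-minute ramp from about 3.5% to 66.5% acetonitrile, monitoring 215 nm. Open and close the series with standards.
6. Challenge the assay, as its only support is qualitative and from one peptide on one instrument. Follow supplemented and plain top standards with one protamine-only blank each. The supplemented standard should leave almost no peptide behind. Verify stable area from the added level through your greatest expected protamine total, trying a bigger addition if either test disappoints. Check recovery from a supernatant fortified with peptide.
7. Fit the curve to concentrations before supplementation. Percent loading is 100 × (1 − free/applied), and bound concentration is 100 µg/mL minus free concentration.

The volume per well in microlitres is then 2,000 divided by the bound concentration in µg/mL, assuming you recover the whole pellet.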